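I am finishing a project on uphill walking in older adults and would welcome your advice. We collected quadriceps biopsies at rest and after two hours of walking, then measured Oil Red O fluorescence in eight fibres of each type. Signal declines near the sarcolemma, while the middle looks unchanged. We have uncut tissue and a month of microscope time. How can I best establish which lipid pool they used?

Most people would begin by measuring more fibres on the existing slides. That would tighten the estimate while leaving its main weakness intact: Oil Red O weights signal towards the sarcolemma and can miss losses from the middle. You could become very confident of a pattern created by the stain.

Spend your month on BODIPY 493/503 instead. Cut fresh sections, placing each person's two biopsies together. After fixation and labelling for laminin and fibre type, give them 20 minutes in the dye, protected from light. Image by the next day with 488 nm excitation, and record your emission window.

Measure at least 13 fibres of each type per biopsy at a common threshold. Express stained area as a percentage of each region, trying both 2 and 5 µm borders, and test whether the change with walking differs between regions.

Comparable declines would argue against selective peripheral use. A persistent peripheral preference would be more credible, though worth verifying by electron microscopy, because BODIPY has had little independent validation for this purpose.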